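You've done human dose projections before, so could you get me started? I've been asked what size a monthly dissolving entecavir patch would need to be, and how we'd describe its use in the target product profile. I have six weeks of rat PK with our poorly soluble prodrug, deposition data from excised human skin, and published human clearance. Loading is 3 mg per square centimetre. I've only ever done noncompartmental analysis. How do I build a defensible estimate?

Start with a mass balance, which needs little beyond your noncompartmental skills. Patch area is the monthly systemic requirement divided by the entecavir delivered per square centimetre. The requirement is clearance times target average concentration times dosing interval. Matching the usual 0.5 mg daily oral dose gives roughly 14 mg per 28 days, assuming near-complete oral absorption. Check whether your published clearance is CL or CL/F.

Delivery is loading multiplied by the parent to prodrug molecular weight ratio, the fraction deposited in human skin, and the bioavailability of that deposit. Estimate the last from rat entecavir AUC times rat intravenous clearance, divided by the deposited dose in parent equivalents. Using the applied dose would count deposition losses twice. With purely illustrative values of 0.6, 0.5 and 0.7, your 3 mg/cm² of prodrug delivers 0.63 mg/cm², giving about 22 cm² before borders and adhesive.

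Next, check that it lasts the month. Deconvolve the rat profile using intravenous data, published if necessary. When release is much slower than elimination, input rate is approximately concentration times clearance, so a spreadsheet will do. Scale that input to the human dose, divide by human clearance and add overlapping monthly doses. Compare against the oral steady-state trough of about 0.3 ng/mL and peak of about 4 ng/mL, since the day 28 trough may set the size. Report optimistic, central and pessimistic cases for deposition, release rate and bioavailability, stating that rat release and prodrug conversion are assumed to translate. Minipig PK and conversion in human tissue preparations would best test that.

For the profile, you could write: "Once-monthly, self-applied dissolving microarray patch for maintenance treatment of chronic hepatitis B in virologically suppressed adults, with exposure comparable to 0.5 mg daily." Give preferred and minimum targets for area, patch number and wear time. Mark wear time as provisional, because tips rich in poorly soluble drug can dissolve much more slowly in thick, living skin than in rats or excised skin, so early removal could deliver far less than you've projected. Check 24, 48 and 72 hours of wear in minipigs, though people may need less time. Above roughly 20 to 30 cm², consider two patches or fortnightly dosing. Include oral cover for missed doses, because interrupting entecavir can cause severe hepatitis flares.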